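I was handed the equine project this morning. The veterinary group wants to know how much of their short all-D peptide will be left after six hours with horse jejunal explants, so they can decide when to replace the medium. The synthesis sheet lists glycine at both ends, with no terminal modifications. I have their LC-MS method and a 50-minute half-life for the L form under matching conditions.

I can't assume this lasts all day. Those terminal glycines have no handedness, so peptidases may keep removing them despite the D interior. I'll pencil in twice 50 minutes, giving 2^(−360/100), or roughly 8% left.

Their method also needs to cover clipping at either end or both, because the major product could switch.

My multiplier is only a guess, given the conflicting evidence across labs. I'll measure several points within the first 200 minutes before recommending when to change the medium.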